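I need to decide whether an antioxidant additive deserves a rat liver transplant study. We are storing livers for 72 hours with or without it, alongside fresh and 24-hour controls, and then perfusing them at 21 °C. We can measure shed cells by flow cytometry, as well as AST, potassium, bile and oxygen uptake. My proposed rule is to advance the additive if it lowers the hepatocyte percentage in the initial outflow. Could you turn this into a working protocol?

Change the sample behind your decision, because that rule could reject an additive that works. After severe cold ischemia, few intact hepatocytes appear at first, and they emerge as perfusion continues. The initial percentage can be nearly an order of magnitude below that of moderately injured livers. An additive that turns severe damage into moderate damage could therefore raise it.

1. Run the first 100 ml into a separate vessel and measure its AST and potassium. High values with few hepatocytes suggest severe injury.
2. Recirculate about 400 ml for three hours. Hold the duration and pressure limits constant across all arms, and record AST, bile production and oxygen uptake.
3. Mix and harvest the accumulated perfusate before flushing. Base your decision on this sample, since a final flush separates injury levels less clearly.
4. Within an hour, concentrate the cells at 200 g and stain for nuclei, ASGR1, CD45 and SE1.
5. Gate on whole nucleated cells. Treat those positive for ASGR1 and negative for both CD45 and SE1 as presumed hepatocytes.
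6. Compute 100 × hepatocytes / all nucleated cells for each liver. Keep the absolute counts too, because injured livers release fewer leukocytes, which shrinks the denominator.
7. Verify that the untreated groups rise in order from fresh to 24 hours to 72 hours. The share should also increase with AST and decrease with bile and oxygen uptake.
8. Compare the two 72-hour arms, with a confidence interval for the difference. Favor the additive if it lowers the recirculated share and the counts and functional measures support that result.

Allow for scatter of roughly ten percentage points among similarly stored livers when choosing group sizes. The evidence for this score is thin, and it offers no viability cutoff for a single organ. Whether the additive improves graft survival is something your transplants will have to establish.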